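# Removing genomic DNA from small RNA preparations

## Does a kit with DNase give cleaner RNA?

Not necessarily. In small preparations from whole zebrafish embryos, the RNeasy Plus Micro gDNA Eliminator column alone leaves hardly any genomic DNA, whereas RNAqueous Micro RNA remains contaminated after its bundled DNase. Some DNA survives in RNAqueous RNA even after a second digest. The cause is unknown, so this does not show that columns generally beat DNase.

The ranking holds at inputs of one or two embryos. Whether it holds for sorted cells, larger inputs or other tissues is not established.

## What should I use?

For expression analysis at low input, start with RNeasy Plus Micro, at a small cost in mRNA intactness. Do not skip the DNA removal step, because RNA from either kit carries substantial DNA without it.

If you use RNAqueous, follow its DNase step with a Heat&Run digest and expect to remove most, but not all, of the DNA. Per 20 µL of RNA, add 1 µL of HL-dsDNase and 2 µL of 10× buffer. Incubate at 37 °C for 10 minutes, then at 58 °C for 5 minutes. No cleanup is needed afterward.

## How do I know whether my RNA is clean enough?

An ordinary gene assay can miss traces of DNA. A multicopy repeat supplies more templates per genome, making it more sensitive at similar PCR efficiency. After the RNeasy column, a repeat assay still gives a signal where an ordinary gene assay does not. Whether such traces change expression results is not established. In zebrafish, use the gene elfa and the repeat loopern4, with primers that amplify genomic DNA.

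Run both qPCR assays on 2 ng of RNA without reverse transcription, alongside water and a genomic DNA control, which must amplify. If neither signal exceeds water, proceed. If only the repeat is weakly positive, further digestion is optional. If the gene amplifies or the repeat is strong, digest and retest; if that persists, try another kit.

If you cannot test, use RNeasy Plus Micro followed by Heat&Run.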